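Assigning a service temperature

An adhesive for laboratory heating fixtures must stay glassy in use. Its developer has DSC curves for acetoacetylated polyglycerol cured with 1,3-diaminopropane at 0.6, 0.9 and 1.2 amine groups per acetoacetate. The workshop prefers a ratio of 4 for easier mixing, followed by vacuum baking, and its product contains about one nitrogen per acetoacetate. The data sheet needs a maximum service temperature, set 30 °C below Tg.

A rating borrowed from the 1.2 formulation would probably be too high. In excess, singly attached 1,3-diaminopropane apparently closes onto its own enamine, forming a six-membered aminal that withstands baking and provides no crosslink. Tg therefore drops beyond a peak near stoichiometry, even with ideal nitrogen content, whereas longer diamines give a plateau. Measure Tg on the baked workshop product and subtract 30 °C from that, or restrict production to a ratio of 1.0–1.2 and rate that material. Because the mechanism is unproven, check for lost crosslinks by swelling.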